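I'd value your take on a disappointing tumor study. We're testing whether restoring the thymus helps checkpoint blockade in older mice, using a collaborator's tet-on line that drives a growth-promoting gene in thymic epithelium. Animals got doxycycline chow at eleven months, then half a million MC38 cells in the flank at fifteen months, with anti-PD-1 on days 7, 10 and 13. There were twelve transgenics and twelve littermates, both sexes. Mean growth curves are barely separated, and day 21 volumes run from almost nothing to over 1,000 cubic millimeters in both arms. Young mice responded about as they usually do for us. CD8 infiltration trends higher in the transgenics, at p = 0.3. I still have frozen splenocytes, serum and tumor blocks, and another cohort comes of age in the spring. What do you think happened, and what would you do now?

My best bet is that the study was too noisy to show a moderate benefit. MC38 under anti-PD-1 tends to split into responders and progressors, which mean curves hide, and twelve per arm only gives good power for an effect of about 1.2 standard deviations. Since the controls scatter too, uneven thymic regrowth can't be the whole explanation, although it is my second suspect. Ask which gene the line drives: with inducible Myc, most mice can fail to regrow despite expressing the transgene, which dilutes any benefit. Other genes may behave differently. The third suspect is that output improved but wasn't limiting, because the response relies on existing clones or is restrained by aged myeloid cells.

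First, plot each mouse's curve, marked by sex, cage and day 7 volume, and compare growth rates on log volumes. Then thaw the splenocytes and measure naive CD4 and CD8 cells and signal-joint TRECs, alongside any thymus weights you recorded. CD62L is lost on freezing, so lean on low CD44.

If the transgenics show no gain, check induction and thymic cellularity in about ten tumor-free animals before spending the spring cohort. If the gain varies and tracks tumor control, that's encouraging, though large tumors can themselves shrink the thymus. If it is consistently strong but unrelated to outcome, stain the blocks for CD8, Foxp3 and myeloid markers to look for a local barrier. I wouldn't read anything into p = 0.3, and the serum can wait.

For spring, give both genotypes doxycycline and document regrowth in every mouse before implantation with ultrasound calibrated against cellularity or, failing that, blood naive T cell counts. If only some regrow, induce proportionally more (at least threefold for Myc) and analyze enlarged, unenlarged and control mice separately, alongside the overall genotype comparison. Use one cell batch and one injector, start treatment at about 50 to 100 cubic millimeters, measure blind, and prespecify growth rate or time to a set volume, stratified by sex. Calculate numbers from your current variance, expecting 25 to 35 per arm.

Isotype arms are needed to claim a specific improvement in checkpoint response. If mice are limited, though, run the two treated arms properly, or use the cohort to establish thymic output, since another twelve against twelve will probably be just as ambiguous.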